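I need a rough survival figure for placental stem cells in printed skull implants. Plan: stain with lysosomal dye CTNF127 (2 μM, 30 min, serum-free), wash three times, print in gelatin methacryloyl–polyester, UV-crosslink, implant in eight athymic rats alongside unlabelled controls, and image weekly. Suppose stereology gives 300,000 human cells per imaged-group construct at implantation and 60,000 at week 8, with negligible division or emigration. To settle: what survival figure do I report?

Your counts give 60,000/300,000, so the question is whether anything in the preparation distorts that ratio.

The dye could stress lysosomes or sensitise cells to light, while the serum-free incubation, washes, printing shear and photoinitiator radicals each add some injury. However, 30 minutes at 2 μM followed by washing is a mild exposure, and a near-infrared dye is unlikely to add much damage during brief UV curing. Cells lost before implantation are already outside your denominator. Freshly killed cells with intact nuclei could still be counted, but if baseline viability were roughly 80–90%, survival among initially live cells would be 22–25%. Viability would have to approach half to change the picture much. Later deaths from crosslinking or polyester breakdown are real losses from this implant and belong in the figure.

The dye can also fade or pass into host macrophages, which athymic rats still have. That could seriously distort a fluorescence estimate, but it does not affect stereology that identifies human cells independently, for example with a human nuclear marker. With negligible division and emigration, the fall in those counts represents cell death.

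Report approximately 20% survival at eight weeks, relative to the number present at implantation, for labelled cells in these constructs in athymic rats. State that it comes from stereology, and present the weekly imaging separately as label persistence. The same counts in your unlabelled controls would show whether the figure also applies to unstained cells, though I would expect little difference.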